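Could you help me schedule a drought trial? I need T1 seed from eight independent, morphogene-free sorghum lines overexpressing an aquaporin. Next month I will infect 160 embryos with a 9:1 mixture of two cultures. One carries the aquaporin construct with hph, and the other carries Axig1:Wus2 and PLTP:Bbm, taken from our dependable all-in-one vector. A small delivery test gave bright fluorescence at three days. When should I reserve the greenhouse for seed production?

Your Wus2 is driven by Axig1 and sits in a different culture from the aquaporin. Cells receiving only the aquaporin must get WUS from their neighbours, and that weak promoter probably cannot supply enough, so you could have no lines to grow. Your fluorescence confirms delivery alone. Switch to a vector with PLTP driving both Wus2 and Bbm before infecting. The evidence blaming the promoter is limited, so include your old vector on a few plates to check. Reserve the greenhouse once PCR confirms trait-positive, morphogene-free shoots, and date the trial from those.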